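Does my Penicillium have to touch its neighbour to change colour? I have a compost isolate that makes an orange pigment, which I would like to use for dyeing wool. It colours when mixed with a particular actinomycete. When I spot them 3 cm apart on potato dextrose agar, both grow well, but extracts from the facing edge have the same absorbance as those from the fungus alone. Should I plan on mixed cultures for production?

Your plate cannot settle that yet. Induced colour can be barely visible in thick mycelium, possibly because each cell gets too little inducer. Even ordinary minimal medium supports dense growth, so leave carbon and nitrogen out of the bulk agar altogether.

Make agar with 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. Cut two 15 mm wells, fill each with nutrient agar suited to one partner, and inoculate these plugs. Try several spacings and allow about a week at your usual temperature. The fungus should spread thinly from its food supply. Look for orange on the side facing the actinomycete before they meet, with the far side staying pale.

If it appears, enclose the bacterium in dialysis tubing to exclude hidden contact, expecting fainter colour, and check the pigment by LC-MS.

This approach rests on qualitative evidence from one Aspergillus pairing. Grow your Penicillium alone in the same layout to make sure that it spreads and that starvation does not turn it orange.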